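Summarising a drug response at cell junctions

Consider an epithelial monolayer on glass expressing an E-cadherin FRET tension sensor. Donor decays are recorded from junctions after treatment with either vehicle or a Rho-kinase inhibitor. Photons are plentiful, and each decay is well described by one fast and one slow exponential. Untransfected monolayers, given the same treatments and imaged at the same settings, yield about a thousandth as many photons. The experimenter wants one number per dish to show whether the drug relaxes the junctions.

The ordinary amplitude-weighted mean lifetime is suitable. Fit the pooled junctional decay to A₁·exp(−t/τ₁) + A₂·exp(−t/τ₂), convolved with the instrument response, and calculate

τmean = (A₁τ₁ + A₂τ₂)/(A₁ + A₂).

Whether two components belong in one average depends on where their photons come from. In embryos and other tissues, a fast component is probably autofluorescence. Including it biases the result downward, so its lifetime is estimated from the whole field and the component is left out of the reported value.

In these monolayers, the untransfected cells are practically dark under both treatments. Both components therefore come from the sensor, and the fast one plausibly represents molecules undergoing strong FRET. Discarding it would remove part of the response being measured.

Calculate τmean for every dish with the same fitting settings, and compare drug with vehicle across independent cultures. Relaxation increases FRET, so a shorter lifetime after inhibition indicates lower tension. Because both groups express the same full-length construct, this relative comparison requires no estimate of the lifetime at zero force.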